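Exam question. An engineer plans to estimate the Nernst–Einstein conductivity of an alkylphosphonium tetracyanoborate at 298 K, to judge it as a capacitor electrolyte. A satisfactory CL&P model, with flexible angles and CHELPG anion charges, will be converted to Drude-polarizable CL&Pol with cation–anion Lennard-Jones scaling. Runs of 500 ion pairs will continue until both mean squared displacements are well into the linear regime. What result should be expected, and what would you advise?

Model answer. Short trajectories often spoil ionic liquid transport estimates, but these will reach the diffusive regime. The weaker point is that parameters accepted under one set of physics are being reused under another. A fit determines only what its data can see, and errors in the unseen parts may stay quiet until an added interaction is sensitive to them.

Here the data are potentials outside the anion, which probably leave the inner boron and carbon charges uncertain. The added interaction is polarization, which probably enlarges the resulting field errors. The outcome is a particular fact about this liquid: anions aggregate, and diffusion of both ions is roughly four to seven times too slow. Since Nernst–Einstein conductivity is proportional to the sum of the diffusion coefficients, it will be low by a similar factor, and a useful electrolyte might be rejected.

The engineer should replace CHELPG with atomic dipole moment corrected Hirshfeld (ADCH) charges, however satisfactory the nonpolarizable model is. They are calculated from the optimized anion's wavefunction, averaged over equivalent atoms to a total of −1, and entered without scaling before the Drude particles are attached. Lennard-Jones scaling must remain confined to cation–anion pairs, because extending it to like ions makes diffusion ten to twenty times too fast. Density and diffusion should then match experiment, and both should be checked before any conductivity is quoted.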